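In long-term mouse marrow cultures containing IL-3, accumulating mast cells can bind antibodies nonspecifically, forming a broad, dim population that a fluorescence-minus-one (FMO) gate miscalls as lineage-positive. You then undercount lineage-negative cells and can report lymphoid or erythroid differentiation that is not there. In any system, an FMO shows autofluorescence and spillover but cannot reveal binding by the antibodies it omits.

The artifact is known qualitatively in C57BL/6J cells grown with SCF, IL-3, FLT3-L and IL-11, especially with pooled CD3/B220/Ter119 antibodies in APC-Cy7. It is absent from one-week cultures of sorted stem cells, which have no mast cells yet. In cultures of lineage-depleted marrow, mast cells can be the majority by about two weeks. Their granules may explain the binding, or the conjugates may stick to Fc receptors or other surface sites. Whether Fc block prevents it isn't established.

Other antibody conjugates or mast cell sources may change the size of the artifact and the channel affected. An extra tube is cheap, so use this procedure by default for any similar mast-cell-rich culture.

1. Track the mast cells. A workable approach is to stain FcεR1α in its own channel alongside CD11b/Gr-1, and report lineage-negative FcεR1α-positive and FcεR1α-negative cells separately.
2. Beside the full stain and FMO, prepare an identically treated isotype tube. Keep the rest of the panel, and replace the antibodies in the channel being gated with controls matched for isotype, fluorochrome and concentration.
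3. Wherever the isotype tube stains above the FMO, set the gate above its dim population. This excludes background that the FMO misses, although the binding remains.
4. Confirm that known positives, such as those in fresh marrow, still clear the gate. A higher boundary can lose dim true positives, and isotypes can be more or less sticky than the real antibodies.

If you also need to reduce the binding, incubate the cells with heparin, which can suppress the artifact in these cultures. The dose and its effect on true staining aren't established, so titrate it, comparing isotype tubes with and without it, and adopt it if background falls and true staining survives. Otherwise, titrate the antibodies or try another fluorochrome.

The FMO remains the right control for spillover spread, and either control serves for bright positives far above both. For dim signals, keep the FMO gate when the two tubes agree, as expected in early cultures without mast cells, and gate on the isotype when it stains higher.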